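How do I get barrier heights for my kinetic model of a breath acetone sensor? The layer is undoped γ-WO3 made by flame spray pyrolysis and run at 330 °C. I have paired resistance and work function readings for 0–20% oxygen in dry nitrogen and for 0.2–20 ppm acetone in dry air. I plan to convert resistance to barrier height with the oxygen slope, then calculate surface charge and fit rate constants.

Your rate constants would inherit any error in that conversion. Oxygen sweeps on this oxide can relate resistance to work function non-monotonically, conceivably through molecular adsorption, leaving no meaningful slope. Support for this is thin, so look yourself: keep the sweep as a reference only if both quantities grow reversibly and ln R tracks φ linearly.

Failing that, try ln(R/R_air) = Δφ/(mkT) on acetone alone, which can still give a line and better represents transduction. Since dipoles may contribute to m, calculate barrier changes as m_ref·kT·ln(R/R_air) across plausible m_ref values, including one and your fitted m, and report ranges for the constants.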